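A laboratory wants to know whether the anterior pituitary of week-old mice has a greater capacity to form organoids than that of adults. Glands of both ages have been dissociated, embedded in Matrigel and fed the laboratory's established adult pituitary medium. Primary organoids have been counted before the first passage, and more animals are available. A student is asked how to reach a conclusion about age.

An organoid count reflects the medium as well as the cells, and factor-rich adult pituitary medium suppresses outgrowth from neonatal cells.

**1. Why can the existing counts not settle the question?**

The shared medium holds back the neonatal group, pulling the comparison toward no difference. The ages can look alike even when a simpler medium would separate them by tens of times. Neonatal stem cells may already make enough of some supplements themselves, although that explanation is unproven.

**2. What experiment should the student run?**

She should grow both ages in reduced medium as well as complete medium. To make it, she adds RSPO1, EGF, the p38 inhibitor SB202190 and cholera toxin to the usual supplemented serum-free DMEM/F12 base at established doses. All four are needed. She omits FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide. IL-6 helps prolonged passaging but is unnecessary here.

She divides at least three independent preparations per age between the two media, seeds 10,000 cells per dome and measures the SOX2-positive fraction of each suspension. All domes are fed and counted on one schedule before passaging.

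**3. How should she analyze and check the counts?**

She compares ages within each medium, treating reduced medium as the main comparison, and tests the age-by-medium interaction in a two-way analysis that accounts for shared preparations. Because neonates have several times more stem cells per cell seeded, she reports both organoids ÷ cells seeded and organoids ÷ (cells seeded × SOX2-positive fraction).

Neonatal yield should rise while adult yield holds, since an adult decline would exaggerate the ratio. Organoids should express SOX2 and lack pituitary hormones. Evidence for the recipe is narrow, so if this pattern fails, she omits factors singly, looks for gains and losses against complete medium, keeps those whose removal lowers yield and tests that combination at both ages.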